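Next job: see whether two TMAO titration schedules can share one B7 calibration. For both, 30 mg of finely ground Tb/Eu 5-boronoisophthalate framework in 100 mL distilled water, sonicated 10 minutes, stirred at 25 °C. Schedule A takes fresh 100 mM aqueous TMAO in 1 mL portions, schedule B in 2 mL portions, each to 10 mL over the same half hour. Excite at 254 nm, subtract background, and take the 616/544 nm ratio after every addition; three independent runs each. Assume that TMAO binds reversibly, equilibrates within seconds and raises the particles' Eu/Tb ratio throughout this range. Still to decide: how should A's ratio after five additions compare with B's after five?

With reversible binding that equilibrates in seconds, the ratio should follow the TMAO concentration at the moment you read it, whatever steps led there. After five additions, A has received 0.5 mmol in 105 mL, giving 4.76 mM. B has received 1.0 mmol in 110 mL, giving 9.09 mM. The framework supplies only roughly 0.1 mmol of boronic acid groups, many inside the particles, so uptake cannot change that ordering.

The added water could be a concern, because it dilutes the dispersion by about 5% in A and 9% in B at those points. However, both emission bands come from the same particles, so dilution scales them together and largely cancels in the background-subtracted ratio. Any remaining effect from scattering or absorption would have to be surprisingly large for a particle concentration difference under 5% to offset nearly twice the TMAO. At equal added volumes, the two schedules have identical dilution anyway.

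Timing also differs, since A's fifth reading comes at about 15 minutes and B's at about 30. Slow changes in the particles could matter in principle, but nothing here suggests a substantial drift, and your assumed equilibration leaves no binding lag. Both schedules also reach matching volumes at about the same times, so ageing would be unlikely to separate their curves.

A's 616/544 ratio after five additions should therefore be lower than B's after five. It need not be half as large, because the ratio starts above zero and the response may curve. To test a shared calibration, plot against actual concentration and compare A's additions 2, 4, 6, 8 and 10 with B's additions 1 to 5, corresponding to 1.96, 3.85, 5.66, 7.41 and 9.09 mM. Under your assumptions those pairs should agree, and one calibration should serve both schedules.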